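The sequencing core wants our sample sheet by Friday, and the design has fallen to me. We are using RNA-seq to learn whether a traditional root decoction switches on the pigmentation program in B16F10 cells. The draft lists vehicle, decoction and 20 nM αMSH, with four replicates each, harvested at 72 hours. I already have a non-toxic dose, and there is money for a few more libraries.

Reading every gene won't reveal a response that the culture cannot make. These cells are cut off from the αMSH that keratinocytes would provide. If the decoction merely sensitizes them to it, Mitf, Tyr and Tyrp1 could stay level at any sequencing depth, while the hormone control looks excellent.

I'll therefore spend the spare money on two more groups: subthreshold αMSH, and subthreshold αMSH given together with decoction. Beforehand I'll test 0.02 to 20 nM at the bench and take the top concentration at which qPCR, tyrosinase and melanin readings still match vehicle. My guess is 0.2 nM.

I'll model the counts with decoction, low hormone and their interaction. The contrast I care most about is the combination against low hormone, and the interaction tests whether the effect depends on it. Co-culture could also restore the signals, but HaCaT cells would leave me separating human from mouse reads.

There is little evidence on how widely this applies, so I'll check the RNA by qPCR before paying for libraries. Any hit still needs confirming as actual pigment.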